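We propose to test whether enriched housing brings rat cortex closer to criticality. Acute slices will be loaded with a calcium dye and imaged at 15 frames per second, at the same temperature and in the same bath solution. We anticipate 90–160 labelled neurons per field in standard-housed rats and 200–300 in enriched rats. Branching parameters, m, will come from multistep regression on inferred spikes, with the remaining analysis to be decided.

Most reviewers would ask whether bath conditions could alter excitability between groups, but you hold those constant.

My concern is that one group contributes more observed units to the score. Whenever a background trait feeds a measurement, the group with more of it gets credit for the property under study. The ALPS index in diffusion MRI is meant to measure water movement along vessels, for instance, yet rises wherever nerve fibres cross in the same direction.

Your labelled-cell count could act like those fibres. Enriched rats might appear closer to criticality simply because more of their neurons are visible.

This estimator can lose its tolerance of subsampling when a fixed subset of cells is summed into slow frames. It then underestimates m, severely below about 100 neurons in one model. Whether slices share that threshold is unknown, so please specify a check.

Refit many random subsets at several sizes for each recording, and plot m against count. With housing concealed, choose a single count where the curves flatten, provisionally 125 or more. Average repeated draws to obtain one value per rat, and report exclusions by group. A real housing effect should persist at other common counts. If the curves are still rising, seek more cells and present the estimates as probable lower bounds.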